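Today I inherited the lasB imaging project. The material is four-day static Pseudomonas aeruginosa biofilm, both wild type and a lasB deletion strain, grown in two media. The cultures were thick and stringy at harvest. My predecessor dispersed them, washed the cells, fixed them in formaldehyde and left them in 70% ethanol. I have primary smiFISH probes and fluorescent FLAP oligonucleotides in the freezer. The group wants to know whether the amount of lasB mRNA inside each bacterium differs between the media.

The transcripts I am measuring are inside fixed, permeabilised cells. Mature biofilm and lasB together make me think of probe access, because RNA bound to extracellular DNA fibres is shielded and needs a partial DNase I digestion before it will hybridise well. But that applies to RNA on the fibres. My target is cytoplasmic, and the barrier is the cell envelope, which the ethanol has been permeabilising. I'll run ordinary smiFISH with no digestion.

1. I'll anneal the primary probes to the fluorescent FLAPs, making one batch for both media so that labelling is comparable.
2. I'll pellet the cells gently, remove the ethanol and equilibrate them in fresh formamide and SSC wash buffer, at the concentration we normally use for this probe set.
3. I'll resuspend them in hybridisation mix and leave them overnight at 37°C, sealed and dark.
4. Alongside, I'll process the deletion strain, a scrambled-probe sample and a FLAP-only sample to establish background. Another aliquot gets probes against ssrA, which is abundant and should light up any properly permeabilised cell.
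5. Next morning I'll wash away unbound probe, counterstain with DAPI and mount the cells under agarose pads.
6. I'll collect z-stacks with the same illumination and exposure for all lasB samples and their negative controls, choosing fields without looking at the probe channel.
7. I'll outline individual cells, subtract background and measure total probe intensity in each. The deletion strain will set my threshold for calling a cell positive.
8. I'll summarise intensity and the positive fraction for each independent culture, then compare the media using cultures as replicates.

If ssrA is weak, I'll look at permeabilisation and RNA preservation before interpreting anything. If ssrA is bright, the negatives are clean and the lasB probes work on a known expressing culture, I can read a low signal as low cellular lasB.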